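Many processes deliver most when driven moderately, because harder driving lets other outcomes intrude. Take yeast geneticists, who lengthen a run of repeated genes by nicking the DNA at each end. Two powerful nicks can fail where an unequal pair succeeds, possibly because coincident breaks defeat repair. Anyone trying only the powerful pair might declare the array impossible to expand.

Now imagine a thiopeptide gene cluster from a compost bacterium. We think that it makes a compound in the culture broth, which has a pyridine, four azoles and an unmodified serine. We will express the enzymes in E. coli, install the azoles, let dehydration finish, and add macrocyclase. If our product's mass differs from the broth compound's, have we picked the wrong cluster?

Letting dehydration finish is our pair of powerful nicks: we have tried only the extreme. The chemistry is unrelated, but the mistaken inference would be the same. That serine may survive in cells only because the ring closes first. Our product could come out light, and we would discard the right genes.

For lactazole, we know that having the azoles in place doesn't spare the serine. Hold back the macrocyclase and all five free serines react, leaving you 18 Da under. Add it with the dehydratase after the azoles and you're 18 Da over. Start everything together and you get the natural product. Our cluster may have its own preference, so run all three schedules, locate any extra or missing dehydration by MS/MS, and compare retention and fragmentation with the broth compound before rejecting the assignment.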